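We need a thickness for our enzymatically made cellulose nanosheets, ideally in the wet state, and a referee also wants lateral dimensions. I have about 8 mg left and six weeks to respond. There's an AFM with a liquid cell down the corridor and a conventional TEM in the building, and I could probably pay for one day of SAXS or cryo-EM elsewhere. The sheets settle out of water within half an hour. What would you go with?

I'd use liquid AFM for wet thickness and conventional TEM for lateral dimensions. Together they should need about 1 mg at most, and settling actually helps deposition.

1. In week one, reserve half the material and keep it wet, if it has never been dried. Dilute a portion to about 0.01, 0.05 and 0.1 mg/mL. Resuspend by gentle pipetting immediately before sampling, and avoid sonication, which breaks the sheets you want to measure.

2. Put 50 µL on freshly cleaved mica for 15 to 30 minutes, covered, then rinse gently without letting it dry. If the sheets move, try mica treated with 0.01% poly-L-lysine for five minutes and rinsed well. If too few stick, air-dry 60 µL at 4 mg/mL on 1 cm² of bare mica for 16 hours, rinse and rehydrate. Report those as dried and rehydrated, since drying might alter them. Stay with mica, as graphite can give soft, round features of plausible height but unreliable width, at least with p-nitrophenyl-labelled chains.

3. Image in water or dilute buffer in tapping or peak force mode, with a soft probe of roughly 0.1 to 0.7 N/m. Measure steps from substrate to flat terrace on 30 to 50 isolated sheets across three depositions, masking the sheets during flattening. Check that reducing the force doesn't increase the height. Multiples of the smallest step usually indicate stacking.

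4. For TEM, put 3 to 5 µL on a glow-discharged carbon grid for a minute or two, blot, and stain with 2% uranyl acetate or your facility's substitute. Keep the dose low, as cellulose damages quickly. Measure length and width on at least 100 sheets, report distributions and state that these were dried. Compare with your AFM outlines.

5. Aim to finish by week four, leaving time for repeats and writing.

Enquire about SAXS now, and use it if AFM isn't working by the end of week two or the referee wants a bulk average. It gives thickness in suspension, but needs roughly 5 to 10 mg/mL in 50 to 100 µL, a matched solvent blank and a rotating or flow cell to counter settling. Micrometre widths will be beyond its usual range. I'd choose cryo-EM only if the hydrated shape is disputed, since thickness depends on finding edge-on views or doing tomography.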